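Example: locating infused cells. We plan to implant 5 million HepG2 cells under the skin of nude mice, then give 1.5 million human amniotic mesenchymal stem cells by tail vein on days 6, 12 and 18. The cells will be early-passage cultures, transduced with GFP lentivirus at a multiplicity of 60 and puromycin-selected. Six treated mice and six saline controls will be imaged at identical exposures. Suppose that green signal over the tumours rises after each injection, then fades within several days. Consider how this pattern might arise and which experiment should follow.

A signal that follows each infusion and is absent from saline controls points to something delivered with the cells. The question is whether the labelling or handling could produce it without intact cells reaching the tumour.

The lentivirus has a possible second action. At a multiplicity of 60, particles could cling to the stem cells or plastic, travel with the infusion and transduce HepG2 cells. However, days of puromycin selection, medium changes and trypsinisation should remove or inactivate nearly all of them, and the vector cannot replicate. Integrated GFP would also persist and accumulate in a growing tumour, which does not fit repeated fading.

GFP itself can briefly outlast its cell. Most infused mesenchymal cells lodge in the lungs, where many die, and nude mice retain phagocytes that could carry their debris elsewhere. That material would be widely diluted, and GFP is quenched and degraded in lysosomes, so it is a weaker explanation for a signal visible through skin.

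Green autofluorescence also matters, because the signal may be near the detection limit. If roughly 0.1 to 1 per cent of a dose arrived, that would be only 1,500 to 15,000 cells. Tumour growth and skin thinning can alter the background, but they should not generate three injection-linked pulses, and the controls share the restraint and injection.

The likeliest reading is therefore that a small fraction of the infused cells reaches the tumour and then dies or leaves, although imaging cannot separate active homing from passive trapping. The next experiment should collect tumours, lungs and liver at the signal peak and after fading, for anti-GFP staining and vector DNA quantification. Intact GFP-positive cells lacking mouse F4/80 and a HepG2 marker such as alpha-fetoprotein would confirm arrival, and CD31 staining would show whether they had left the vessels. Human Alu sequences or human nuclear antigen would not identify them, because the tumour is also human.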